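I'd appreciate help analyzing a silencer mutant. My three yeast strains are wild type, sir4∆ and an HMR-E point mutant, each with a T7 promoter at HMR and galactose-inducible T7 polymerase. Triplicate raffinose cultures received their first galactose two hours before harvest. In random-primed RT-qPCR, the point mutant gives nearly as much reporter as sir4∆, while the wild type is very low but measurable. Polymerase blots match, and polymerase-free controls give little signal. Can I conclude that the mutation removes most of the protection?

Yes, and the ordinary ratio calculation will do. Weak apparent repression is misleading when cells have made T7 polymerase for many generations, because even normal silenced chromatin eventually lets transcription through. Your cells had only two hours of galactose, and the wild type is still quiet, so prolonged exposure does not explain the mutant's signal. You can use the samples you have.

For each culture, subtract the control gene's Ct from the reporter's Ct to obtain ∆Ct. Average those values within each strain. Provided both primer pairs amplify with close to 100% efficiency, fold repression is 2 raised to the power of (∆Ct of the strain minus ∆Ct of sir4∆). Calculate confidence intervals on the Ct scale before converting, and plot the individual cultures.

A mutant value near one, beside a large wild-type value, means that most protection is gone. Your blots and background controls already address unequal induction and transcription by the cell's own machinery. State the two-hour induction in the legend, and leave open whether the lost barrier acted on polymerase binding or a later step.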